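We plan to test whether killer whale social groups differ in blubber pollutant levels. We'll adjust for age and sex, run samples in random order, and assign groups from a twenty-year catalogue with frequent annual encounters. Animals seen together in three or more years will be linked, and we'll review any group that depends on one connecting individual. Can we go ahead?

I would first reconsider the membership rule, because three qualifying years buy a connection for all twenty. Whenever ties can be gained but not lost, a long dataset can fuse sets that have mostly lived separately. Reviewing single connectors catches accidental chains, but misses whole sets that meet and so become linked through many members.

Blubber reflects years of exposure. Two groups that only recently joined might carry different burdens, which your analysis would average, perhaps hiding a heavily exposed one. This kind of lumping occurs in sperm whales, although the evidence is limited. Whether it affects your killer whales needs checking.

Take each well-observed year separately and calculate half-weight association indices within your provisional groups, with days as sampling periods. Divide those networks by modularity, using about 0.3 as a guide, and list how many days the subsets spent together and apart. If they began separate and became almost inseparable, retain both original groups and enter the merger date in your table. If they repeatedly part and reunite, keep one group and mark its modules. Then go ahead, running the pollutant comparison with the subsets pooled and split.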